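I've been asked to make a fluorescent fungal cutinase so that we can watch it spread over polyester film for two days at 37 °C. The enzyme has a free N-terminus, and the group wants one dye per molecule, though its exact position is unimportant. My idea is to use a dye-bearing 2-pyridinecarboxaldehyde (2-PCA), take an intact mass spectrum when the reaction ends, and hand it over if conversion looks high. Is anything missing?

That spectrum comes too early to describe what the microscopists will use. Extra 2-PCA labels disappear from myoglobin and RNase A during dialysis, whereas they stay on the cytochrome CjX183-D, which doesn't even contain lysine. The wanted label can leave too, and RNase A sheds over half in two days at 37 °C. Those outcomes don't predict cutinase's behavior, but similar problems would give us unequally bright molecules or enzyme that goes dark.

I'll start with one aliquot at 50 µM, adding 100 equivalents of reagent for 23 hours at pH 7.5 and 37 °C. I'll record intact masses before and after a 24-hour dialysis at 4 °C and sort the peaks into zero, one or more dyes. Forms 18 Da heavier than the dehydrated adduct count as labeled. Then I'll continue dialysis for two days at 37 °C and take a final spectrum.

If extras outlast the cold step, or too little dye survives the warm one, I'll repeat this with different 2-PCAs or a triazolecarbaldehyde. If neither happens, I'll scale up and hand it over.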